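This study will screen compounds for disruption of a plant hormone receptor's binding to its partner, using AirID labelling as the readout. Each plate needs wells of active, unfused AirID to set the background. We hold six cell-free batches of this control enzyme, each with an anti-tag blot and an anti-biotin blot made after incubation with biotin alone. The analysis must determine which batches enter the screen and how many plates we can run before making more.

Batch eligibility will rest on labelling of a separate substrate. The existing anti-biotin blots will not be used to exclude any batch. Unfused AirID lacks the detectable self-labelling of BioID and TurboID, so that criterion would discard good material and understate our capacity.

The anti-tag blots will be used to equalise enzyme input. Each batch will be incubated with biotin, ATP and an AviTag protein that runs well away from 35 kDa. A batch will pass if the substrate band clearly exceeds that in a no-enzyme control. A no-template reaction will identify endogenous bands. Plate capacity will equal the total passing volume divided by the volume needed per plate, rounded down.

Passing demonstrates catalysis only. Before screening, the AirID–receptor fusion and its partner will be mixed, with hormone if required, for one hour at 26 °C, then given 500 nM biotin for three hours. We will require clear partner labelling, with unfused AirID and non-interacting protein controls near background. Biotin on the fusion itself may occur and will not count as evidence of binding.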